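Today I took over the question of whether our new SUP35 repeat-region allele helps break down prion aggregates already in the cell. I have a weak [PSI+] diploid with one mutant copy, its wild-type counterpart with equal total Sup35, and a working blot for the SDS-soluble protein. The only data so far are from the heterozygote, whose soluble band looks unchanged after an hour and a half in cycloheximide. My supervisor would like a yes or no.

The obvious move is to look for soluble Sup35 rising once synthesis stops and, seeing no rise, to answer no. But that assumes the pool would otherwise stay put. Aggregates keep capturing monomer, so in this weak variant it should fall. My unchanged band might be the effect itself.

I will sample at least five log-phase cultures per strain, then split each into cycloheximide with or without 3 mM guanidine hydrochloride. After about 100 minutes, adjusted from a wild-type pilot, I will measure again and calculate R = soluble after / soluble before.

To answer yes, I need two statistically supported differences. The mutant's R must exceed the wild-type R in cycloheximide alone, even if it never passes 1. Inhibiting Hsp104 with guanidine must also bring the mutant's decline back, or the protein might simply be failing to incorporate. Wild type with guanidine will show the drug's general effect.

A yes would be indirect evidence of release, without proving net clearance. Before saying no, I will try a higher mutant dose.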